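Dear student,

Can replicates agree and still mislead? Given a few faint cycles of a cell's daily rhythm, timing the troughs can say that a drug speeds the clock, while timing the downward slopes says it slows it. Probably the wave changes shape, displacing each landmark alike in every dish. Replication cannot expose a measuring choice that all replicates share.

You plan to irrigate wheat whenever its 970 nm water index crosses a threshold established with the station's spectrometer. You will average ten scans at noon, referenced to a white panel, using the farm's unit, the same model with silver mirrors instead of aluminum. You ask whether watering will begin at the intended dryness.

Your optics are like the timing landmark: all ten scans share one set, while the threshold comes from another. If the farm's unit reads high, the crop will look drier and you will water early. If it reads low, you will water late. I cannot predict which, or by how much.

Spectrometers of one model with different mirrors or gratings can give offset water indices despite white referencing. Before adopting the threshold, read the same wet and dry plots simultaneously with both, matching height, field of view, panel and smoothing. Plot station minus farm against each pair's mean. If there is no trend, add the mean difference to your readings; otherwise use Deming regression, which allows error in both instruments.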